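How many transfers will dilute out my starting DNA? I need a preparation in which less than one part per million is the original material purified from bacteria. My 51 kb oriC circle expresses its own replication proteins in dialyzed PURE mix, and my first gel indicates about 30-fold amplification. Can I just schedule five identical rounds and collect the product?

Five suffice if full-length amplification holds, since you need Σlog₂(fold amplification) to reach 20. However, faster-copying deletion circles can emerge along the way, so you cannot extrapolate from one gel. They probably form through breakage and religation, and suppressing that can spare you an emulsion. Restart from clean stock with 8% (w/v) dextran 200,000 in every reaction and outer buffer. Base each dilution and doubling count on the full-length supercoiled band alone. The evidence covers only short series, so compare with and without dextran for at least three rounds and sequence your preparation.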